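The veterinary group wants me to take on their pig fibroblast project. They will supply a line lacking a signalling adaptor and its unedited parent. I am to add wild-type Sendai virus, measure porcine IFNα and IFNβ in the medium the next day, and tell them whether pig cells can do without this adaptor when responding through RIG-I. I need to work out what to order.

A knockout can secrete normal interferon with wild-type Sendai and still be missing part of its RIG-I response. That is so for TRAF6 in mouse embryonic fibroblasts, where IL-6 is impaired with the same virus and other stimuli bring out a partial interferon shortfall. I cannot assume that pig cells or this adaptor will do likewise, so my order has to let me find out.

Stimuli come first. I will request an established C-mutant Sendai strain, or one lacking V if that is easier to obtain, to run beside the wild type in both lines. Both are defective in an interferon antagonist, though why the strain makes a difference is unexplained. I will borrow the mouse conditions, a multiplicity of 10 and ELISA at 24 hours, and see that the parental cells respond. For an unrelated stimulus, I will transfect in vitro-transcribed double-stranded RNA. Even an incomplete drop will matter.

I also need a porcine IL-6 ELISA. Its result gets its own interpretation, whatever the interferons do. Should it fall, I will measure IκBα transcripts to check NF-κB.

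An IRF3 dimer gel will not be enough, since that stays normal without TRAF6 even under stimuli that expose the defect. Resting fibroblasts have little IRF7, so I need a construct to express it equally in both lines, then a blot for its phosphorylation. The indirect mouse readout, IFNα transcripts other than α4, may not map onto pig subtypes. Any transcript measurements should start early and be paired with secreted protein. In the mouse knockout given Newcastle disease virus, the early transcript deficit reverses by 24 hours while secreted IFNα remains low.

Last on the order is an adaptor construct, for rescue under whichever stimulus shows a loss.

If a loss is rescued, I will tell the group that the adaptor contributes to that response. I will say these cells can do without it only after normal results across stimuli, readouts and times.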